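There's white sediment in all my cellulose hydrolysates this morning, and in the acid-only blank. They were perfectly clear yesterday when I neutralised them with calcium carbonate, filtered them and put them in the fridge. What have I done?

You've almost certainly done nothing wrong. Assuming you hydrolysed with sulfuric acid, the sediment is calcium sulfate (gypsum), and your sugars should be fine. Its appearance in the blank shows that it comes from the reagents, so it isn't cellulose coming back out of solution.

Neutralising with calcium carbonate makes calcium sulfate, most of which you filtered off yesterday. It is slightly soluble, at roughly 2 g per litre, and readily stays supersaturated, so a perfectly clear filtrate can keep depositing crystals for hours afterwards. The sugars stay in the liquid, and the crystals take up too little volume to matter.

Spin the tubes for about five minutes, or let them settle, and pass the supernatant through a 0.2 µm filter into fresh vials. There's no need to redissolve anything or repeat the hydrolysis. Treat the blank and any sugar recovery standards the same way, and check that the pH is around 5–6. If it is much above 7, bring it down and analyse promptly, because sugars are less stable in alkali.

If you want confirmation, add a drop of dilute hydrochloric acid to a little of the sediment. Carbonate fizzes and dissolves, whereas gypsum doesn't fizz and often looks like fine needles under a microscope. Either is removed by the same filtration.

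If these are going on an HPLC, look at the vials again before injecting, especially with a chilled autosampler, because late crystals can block the needle or frits. The liquid will still contain dissolved calcium sulfate, so use deashing guard cartridges with a lead-form sugar column. Avoid adding acetonitrile or ethanol after the final filtration, as either will bring down more solid.

Next time, neutralise slowly to pH 5–6, leave the samples in the fridge overnight, and do the final filtration just before analysis. If you need to keep them for more than a few days, freeze them, then thaw, mix well and filter.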